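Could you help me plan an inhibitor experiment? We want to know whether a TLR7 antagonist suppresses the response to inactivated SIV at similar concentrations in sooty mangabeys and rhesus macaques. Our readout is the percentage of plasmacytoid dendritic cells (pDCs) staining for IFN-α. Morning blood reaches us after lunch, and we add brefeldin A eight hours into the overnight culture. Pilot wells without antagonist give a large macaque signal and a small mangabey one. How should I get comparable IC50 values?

First recover the uninhibited mangabey signal by moving brefeldin A to two hours after the virus. IFN-α induction is already vigorous then, and it dies away earlier in mangabeys than in macaques. Your present schedule may be catching only the tail of their response. A curve scaled to that remnant will give an unreliable IC50, however many doses you test.

1. Collect the blood yourself and begin immediately, keeping handling equal across species. Waiting until after lunch may substantially depress mangabey pDCs. That effect is thinly documented, so compare prompt and delayed portions once.
2. Confirm the timing on a shared draw with blocks at 2, 4 and 8 hours, since direct evidence for the best time is also limited. Pick one that captures the shorter response, and do not assume that anything before two hours works.
3. In wells without brefeldin A, measure IFN-α mRNA at 2, 4, 8 and 18 hours. Normalize to a reference gene, then divide stimulated by unstimulated values. If early induction is strong but staining is faint, examine timing before blaming signaling.
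4. For the titration, give cells at 4 million/mL a 30-minute preincubation with IL-3 at 1 ng/mL, and add antagonist dilutions or vehicle.
5. Stimulate with 3 µg/mL inactivated SIV. Use unstimulated and microvesicle wells as negatives and 10 µM CL097 as the positive.
6. Two hours later, unless your timing check indicates otherwise, bring every well to 10 µg/mL brefeldin A.
7. At 18 hours, score IFN-α in live cells that are negative for lineage markers and CD11c and positive for HLA-DR and CD123. With virus and vehicle, expect roughly 65% in macaques and 40% in mangabeys, varying considerably by animal and strain. Background should be under 2%.
8. Calculate percent response as 100 × (treated − background)/(vehicle − background), and fit each animal's curve separately.

Present the mRNA peak and duration beside the IC50 values, because overnight staining cannot distinguish a smaller response from a shorter one.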